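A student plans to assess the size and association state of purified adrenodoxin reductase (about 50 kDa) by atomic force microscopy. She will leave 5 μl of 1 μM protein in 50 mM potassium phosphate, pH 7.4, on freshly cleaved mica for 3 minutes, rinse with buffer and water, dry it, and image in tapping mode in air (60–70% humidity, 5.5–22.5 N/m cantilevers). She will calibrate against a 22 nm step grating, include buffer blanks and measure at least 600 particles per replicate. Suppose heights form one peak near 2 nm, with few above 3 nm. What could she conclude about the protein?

A 50 kDa protein occupies roughly 60 nm³, equivalent to a sphere about 5 nm across. That is approximately how adrenodoxin reductase starts out in the drop. Over three minutes it meets charged mica, sticks by a favourable face and may spread. The rinses remove free protein and then salt, allowing weakly bound partners to leave. Drying strips away most of its water and subjects it to capillary forces. Finally, a stiff probe taps it repeatedly, while a water film at 60–70% humidity affects both the baseline and the probe's response.

The main risk is therefore that height no longer represents diameter. A reading of 2 nm requires a reduction of about 60%, which is quite ordinary for small proteins imaged dry. The rigid 22 nm grating calibrates the scanner but cannot correct for deformation, and blanks only identify contamination.

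This also undermines the tempting inference that one peak means monomers. A dimer would probably lie with both subunits touching the mica, giving nearly the same height as a monomer. Even a tilted dimer might be flattened below 3 nm. Its footprint would be larger, but a tip with a radius of roughly 10 nm broadens both species and obscures the difference. A substantial dimer population could thus sit within the peak, and counting 600 particles would not reveal it.

She could conclude that the adsorbed, dried material forms one main population with an apparent height near 2 nm and few tall aggregates. This is compatible with monomers, but establishes neither a monomeric state nor a 2 nm molecular size. Association in solution needs a separate measurement, such as size-exclusion chromatography with multi-angle light scattering or, to stay near 1 μM, analytical ultracentrifugation in the same buffer. Low-force imaging under liquid would give a more realistic height.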